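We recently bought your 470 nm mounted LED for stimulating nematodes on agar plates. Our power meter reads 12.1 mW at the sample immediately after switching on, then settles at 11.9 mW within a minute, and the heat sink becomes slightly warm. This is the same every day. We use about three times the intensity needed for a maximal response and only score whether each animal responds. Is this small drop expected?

Yes, this is expected. LEDs become slightly less efficient as they warm up, so the output falls a little and then levels off. Your drop from 12.1 to 11.9 mW is about 1.7%, and a slightly warm heat sink means that heat is being carried away as intended.

It will not affect your results. At three times the intensity needed for a maximal response, the stimulus is saturating at either reading, so there is no need for a warm-up period or any correction. For your methods, report the settled power divided by the illuminated area, in mW/mm². Brief pulses from a cool LED will be nearer the initial value.

Keep the airflow around the heat sink clear and carry on as you are. We would only want to hear from you if the output began to flicker, kept falling instead of settling, or declined substantially at the same settings.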